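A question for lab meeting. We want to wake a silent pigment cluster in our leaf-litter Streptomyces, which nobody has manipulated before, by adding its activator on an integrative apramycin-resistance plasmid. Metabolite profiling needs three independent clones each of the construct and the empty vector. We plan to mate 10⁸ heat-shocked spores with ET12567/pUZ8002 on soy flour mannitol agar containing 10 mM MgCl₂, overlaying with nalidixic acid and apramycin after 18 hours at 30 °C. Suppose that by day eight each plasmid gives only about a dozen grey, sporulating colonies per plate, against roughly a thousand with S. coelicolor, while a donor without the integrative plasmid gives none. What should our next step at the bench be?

A dozen colonies per plate is about a hundredth of the S. coelicolor yield, but this is an untamed isolate, and we need only three clones of each plasmid. Restriction, a less favourable attachment site or a different response to heat shock could each explain the gap without making the resulting clones any less useful. On those numbers, the straightforward move is to pick what we have.

If we did that carefully and later found our clones were worthless, the likeliest explanation would be that they had survived without the plasmid. Yet spontaneous resistance or a weak overlay should also have produced colonies with the donor lacking the integrative plasmid, and that mating gave none. Surviving E. coli would not form grey, sporulating colonies. Donor cells or unmodified spores could come along when we pick, but ordinary purification deals with those.

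Could the low yield mean that the activator is toxic, leaving only broken constructs? Then I would expect the empty vector to do much better, and it doesn't. The lack of obvious pigment doesn't trouble me either, since grey is an ordinary spore colour and production may depend on the medium. Rare recipients might be unusually receptive mutants, or integration might disturb metabolism, but the empty-vector clones pass through the same bottleneck, and independent replicates should expose an odd individual.

That leaves independence. Transfer happens on the plate, so well-separated primary colonies should represent separate events. Optimising the mating would cost weeks to supply more of something we already have in surplus.

Our next step should be to pick six well-separated colonies per plasmid, from different plates where possible, and streak them to single colonies on soy flour mannitol agar with apramycin and nalidixic acid. I would confirm the insert or empty vector by PCR on the purified, donor-free clones, with the parent as a negative control, then make spore stocks and profile three of each. I am quite confident we will get our clones, though whether the activator wakes the cluster remains open.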